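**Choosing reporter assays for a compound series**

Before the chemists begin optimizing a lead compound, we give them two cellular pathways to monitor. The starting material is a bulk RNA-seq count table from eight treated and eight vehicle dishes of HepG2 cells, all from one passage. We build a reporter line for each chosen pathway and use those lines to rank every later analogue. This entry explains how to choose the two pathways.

1. **Measure dispersion with edgeR on raw counts.** When dishes are very alike, abundant genes get extreme scores that label shuffling cannot reproduce. Sample-permuting gene-set enrichment analysis (GSEA) can then nominate false pathways despite ample replication.
2. **Plot score against abundance, because this settles the method.** Using median-of-ratios normalized counts, divide each gene's difference in means by its summed standard deviations. Draw boxplots in count-ordered bins of 1,000 genes. Continued broadening above a few tens of reads reveals bias.
3. **Use preranked GSEA when bias shows.** Enter signed scores for all expressed genes, permute gene sets, and select classic scoring, which prevents extreme values from dominating. Retain sample permutation if spread is flat and dispersions are largely above 0.1.
4. **Review the leading-edge genes.** A hit resting on a few abundant transcripts is a poor basis for a pathway reporter.
5. **Confirm with camera before cloning.** Gene correlation makes preranked results optimistic, and the better permutation scheme overall remains uncertain. Build reporters for the two strongest pathways that survive.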